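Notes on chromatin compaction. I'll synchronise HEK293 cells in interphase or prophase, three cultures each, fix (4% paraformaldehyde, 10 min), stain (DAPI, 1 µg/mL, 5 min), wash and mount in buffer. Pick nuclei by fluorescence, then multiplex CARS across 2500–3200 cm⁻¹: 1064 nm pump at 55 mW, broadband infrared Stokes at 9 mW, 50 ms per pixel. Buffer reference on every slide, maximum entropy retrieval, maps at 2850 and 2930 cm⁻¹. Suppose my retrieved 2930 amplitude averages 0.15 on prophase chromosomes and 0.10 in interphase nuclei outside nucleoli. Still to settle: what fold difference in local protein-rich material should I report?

Let's start with what we are dividing. Raw CARS intensity mixes quadratic and linear concentration terms, but maximum entropy retrieval recovers the Raman-like imaginary component, which is linear in concentration. We therefore take no square root. The amplitude is relative to the nonresonant background, but both regions are mostly water and referenced to buffer, so differences there should be small beside a 50% rise.

Could DAPI supply the extra signal? It would need to contribute a third of the chromosome amplitude. Even at a generous one dye per ten base pairs, we have about ten dye C–H bonds against several hundred from DNA and histones. DAPI's are also aromatic, lying near 3060 cm⁻¹. Electronic enhancement is unlikely because two pump photons correspond to 532 nm, far from its absorption near 360 nm, and any blue multiphoton fluorescence is well separated from our signal near 810 nm.

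So we report 0.15/0.10, or about 1.5-fold more protein-rich material per focal volume on prophase chromosomes than in interphase nuclei outside nucleoli. Since DNA and non-histone proteins also contribute at 2930 cm⁻¹, we describe this as local density in fixed cells, which need not equal the chromatin fibre's packing ratio.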